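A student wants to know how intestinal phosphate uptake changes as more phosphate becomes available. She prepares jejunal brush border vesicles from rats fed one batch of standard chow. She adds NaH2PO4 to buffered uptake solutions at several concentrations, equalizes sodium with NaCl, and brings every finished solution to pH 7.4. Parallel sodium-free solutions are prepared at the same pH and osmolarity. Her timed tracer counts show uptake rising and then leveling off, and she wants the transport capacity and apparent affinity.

The usual approach is to attribute the rise to phosphate and fit a saturation curve, and its potential flaw is that a dihydrogen salt can change acidity along with phosphate. That matters when the salt is mixed into animal food, where a sodium chloride control leaves the added acid unmatched. Such diets need a blend of monobasic and dibasic salts adjusted to a common pH. Whether acidity explains increased gut uptake on those diets is unsettled, with mixed findings, and should be checked by feeding both formulations side by side.

Here, all the rats ate the same chow, and every assay solution finished at pH 7.4. At fixed pH and ionic strength, the ratio of dibasic to monobasic phosphate is 10^(pH − pKa), whichever salt was weighed out. Acidity does not vary with dose, so the ordinary analysis applies.

The curve follows from carrier occupancy. At phosphate concentration S, the occupied fraction at steady state is S/(Km + S). Transport is proportional to that fraction, giving v = Vmax × S/(Km + S). The counts also contain sodium-independent uptake and binding, which the parallel solutions estimate.

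1. Subtract filter blanks and convert counts to moles using each solution's specific activity.

2. Confirm that the incubation lies within the initial linear period, then divide by time and vesicle protein.

3. Subtract the sodium-free rate at each concentration to obtain v.

4. Fit the saturation equation by nonlinear regression for each independent preparation, and inspect the residuals.

5. Summarize Vmax and Km across preparations, with their uncertainty.

Vmax gives the capacity, and Km gives the concentration for half-maximal transport, the usual measure of apparent affinity. She can report the rise as concentration-dependent phosphate transport at pH 7.4 without preparing any additional diets. These values describe the brush border membrane and do not include absorption between cells.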